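Plates containing diaminopimelate, a cell wall ingredient, support E. coli mutants that cannot make their own. The same supplement fails to yield such mutants in Vibrio natriegens, possibly because this bacterium cannot bring the compound in from the medium.

Dried, alkali-treated cellulose is similarly unresponsive when surrounded by chemicals that should graft polymer onto it. A day in water restores its reactivity, probably by reopening pores. The suspected link is that abundance outside can coexist with scarcity inside.

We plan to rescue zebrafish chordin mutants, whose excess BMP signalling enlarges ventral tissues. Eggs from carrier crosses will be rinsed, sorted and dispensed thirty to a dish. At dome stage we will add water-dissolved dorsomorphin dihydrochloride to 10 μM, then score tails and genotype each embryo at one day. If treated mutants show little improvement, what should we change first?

Start with the route: the agent must cross a boundary to do its work. When little crosses, even a fully responsive target appears resistant.

| Case | Agent | Suspected obstacle | Misreading |
|---|---|---|---|
| Bacterium | Supplement | Cell membranes | Editing failed |
| Cellulose | Grafting reagents | Closed pores | Air spoiled the reaction |
| Embryo | Inhibitor | Chorion | The defect cannot be rescued |

Rescue would thus be underestimated. Unlike a bacterial membrane, however, the chorion can simply be discarded.

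Dechorionate before treatment, and only afterwards consider a higher dose, with its off-target risks. This salt moderately dorsalizes naked wild-type embryos at 10 μM, but is reported to do much less through chorions. The report is unquantified, and poor entry remains the probable explanation.

At 3 hours, give all groups 0.5 mg/mL pronase until chorions begin collapsing. Wash three times in E3 and transfer to agarose-coated dishes. Repeat the 10 μM treatment alongside water controls, and confirm that wild-type siblings are dorsalized before judging rescue.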